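At a glance, similar hatch rates from mutant flies and their inbred parent stock say that the mutation does embryos no harm. But the parent stock can hatch badly for its own reasons, apparently a very early arrest. Healthy heterozygous sisters, used as a second control, expose the faulty baseline.

I also read about a stock of ceh-17 mutant worms whose total sleep looks ordinary until crossing to wild type removes a masking background. In both cases, it takes different material to reveal what the stock itself contributes.

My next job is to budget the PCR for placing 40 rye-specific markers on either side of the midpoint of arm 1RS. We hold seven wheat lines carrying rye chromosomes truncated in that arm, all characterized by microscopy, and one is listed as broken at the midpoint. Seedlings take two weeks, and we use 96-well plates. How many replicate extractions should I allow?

Before counting replicates, I notice that they would all come from a single reference. Whatever is odd about a reference is inherited by every sample, so agreement cannot vouch for it. The midpoint line is my equivalent of the inbred flies or the uncrossed worms. Should it hold a scrap of the rye tip, I would repeatedly put outer markers in the inner half.

I don't know that it does, but the supposedly terminal wheat deletion 4AL-13 hides just such a fragment. My second control must be an independently broken chromosome. I'll budget for the midpoint line and two with more distal breaks, one close by, making 120 reactions plus controls. A marker counts as proximal only if all three carry it. Repeat extractions go to isolated exceptions. If several markers share an exception, I'll run all seven lines and derive their contents and breakpoint order from the patterns, whatever the listed lengths say.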